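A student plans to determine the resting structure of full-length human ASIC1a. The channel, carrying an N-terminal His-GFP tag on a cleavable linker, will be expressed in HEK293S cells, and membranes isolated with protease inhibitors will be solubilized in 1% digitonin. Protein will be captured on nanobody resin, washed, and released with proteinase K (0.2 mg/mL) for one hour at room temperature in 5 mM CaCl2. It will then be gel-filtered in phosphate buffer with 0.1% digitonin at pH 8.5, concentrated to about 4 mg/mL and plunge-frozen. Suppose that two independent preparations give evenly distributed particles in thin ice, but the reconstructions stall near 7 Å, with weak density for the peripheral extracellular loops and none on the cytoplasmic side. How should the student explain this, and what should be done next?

Release from nanobody resin normally relies on a site-specific protease that cuts only the linker. Proteinase K has broad specificity and attacks exposed, flexible segments throughout a protein. It remains active in detergent and is stabilized by calcium, so 0.2 mg/mL for an hour at room temperature is a substantial digestion. Digitonin shields the membrane helices but leaves the termini and extracellular loops accessible.

The most likely explanation is therefore that the elution step has trimmed and nicked the channel. Disulfides and subunit contacts can hold the cut trimer together, allowing it to pass through gel filtration and give attractive particles, while variable cleavage weakens loop density and limits alignment. Both preparations received the same treatment, so their agreement does not show that 7 Å is an intrinsic limit. The missing cytoplasmic density is less informative, because ASIC termini are flexible and may be largely invisible even when intact.

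The student should run the existing material on reducing SDS-PAGE, looking for fragments in place of the roughly 60 kDa or larger glycosylated subunit, and use mass spectrometry to locate losses if needed. The purification should then be repeated at 4 °C with the protease that matches the linker, such as TEV or HRV 3C. Intact subunits should be confirmed before more grids are frozen. Collecting more images of the present sample will not yield a full-length structure.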